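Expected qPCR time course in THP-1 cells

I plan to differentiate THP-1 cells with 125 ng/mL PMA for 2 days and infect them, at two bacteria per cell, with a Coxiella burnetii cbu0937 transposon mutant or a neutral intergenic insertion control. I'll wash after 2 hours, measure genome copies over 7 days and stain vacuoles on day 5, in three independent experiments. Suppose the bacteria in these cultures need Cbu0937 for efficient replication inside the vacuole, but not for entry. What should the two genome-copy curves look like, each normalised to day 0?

A bacterium of either strain is taken up during the two-hour exposure, and its compartment acidifies and matures over the following hours. Acid activates its metabolism, and after a lag of roughly one to two days the control multiplies in an expanding vacuole. The mutant reaches this stage but then grows poorly. Bacteria left outside cannot replicate appreciably in ordinary culture medium, so they cannot conceal the defect. Stalled or dead bacteria can retain detectable DNA, which makes a flat curve more likely than a steep fall.

A polar effect or second mutation could mimic the phenotype, and complementation would address that when assigning cause. Here the requirement for Cbu0937 is assumed, so neither is needed to explain the predicted curves.

Both curves should start at 1 and stay close for the first day or two. The control should then rise by roughly one to two logs or somewhat more, slowing around days 5 to 7. The mutant should rise much less, or remain near 1 if the requirement is strong, with smaller, sparsely populated vacuoles on day 5. Equal entry should appear as similar raw day 0 genome counts, since normalisation removes that information.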